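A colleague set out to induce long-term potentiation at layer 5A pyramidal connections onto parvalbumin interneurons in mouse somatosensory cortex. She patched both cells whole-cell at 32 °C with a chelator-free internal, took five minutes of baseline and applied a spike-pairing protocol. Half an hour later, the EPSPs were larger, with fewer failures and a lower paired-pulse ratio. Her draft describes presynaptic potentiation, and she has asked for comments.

Record without pairing for 50 minutes and, if responses still grow, replace one partner at a time. Keep the interneuron and patch a fresh connected pyramidal cell, then reverse the roles in separate experiments. The replacement that renews the growth points to its source.

This matters because, in rat layer 5A, presynaptic dialysis alone appears to produce her entire result, nearly doubling EPSPs within 30 minutes without any chelator. That attribution has limited support, and the size applies at room temperature. Even rat layer 2/3 lacks the drift, so she must measure it in her warm mouse slices.

She should log both break-ins, give paired spikes every 7–10 seconds and find the plateau from five-sweep bins scaled to the final ten minutes. Pairing should follow 50–100 flat sweeps on that plateau, timed from the responsible cell's break-in. Access resistance must stay within 15%. She should report early and plateau values separately, and claim potentiation only for growth beyond that of controls given no pairing and dialysed equally long.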